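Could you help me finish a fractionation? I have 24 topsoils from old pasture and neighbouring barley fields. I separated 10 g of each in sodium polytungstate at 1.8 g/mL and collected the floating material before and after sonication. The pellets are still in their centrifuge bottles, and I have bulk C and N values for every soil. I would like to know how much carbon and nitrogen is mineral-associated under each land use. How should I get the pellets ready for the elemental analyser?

Dry the pellets without washing them. They are saturated with sodium, and rinsing away the salt probably lets particles disperse and organic matter dissolve. Three washes can cost roughly a tenth of total soil carbon, perhaps more in your richer pasture soils, and spinning harder cannot retrieve dissolved carbon.

1. Analyse your polytungstate powder for C and N. Both should be negligible, but standard grades can carry enough N to spoil the budget.
2. Aspirate as much liquid as possible, and move each pellet to a tared dish, keeping all transfer water.
3. Dry to constant mass at about 50 °C, weigh with the salt, grind everything and store it in a desiccator.
4. Measure C and N, first acid-fumigating weighed subsamples for organic C if carbonates are present.
5. Calculate each pool (g/kg soil) as measured concentration (g/kg) × salt-inclusive fraction mass / starting dry soil mass. The dilution by salt cancels.

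Finally, add the light pools and compare the sum with your bulk values. Nitrogen recovery above 100% suggests contamination.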